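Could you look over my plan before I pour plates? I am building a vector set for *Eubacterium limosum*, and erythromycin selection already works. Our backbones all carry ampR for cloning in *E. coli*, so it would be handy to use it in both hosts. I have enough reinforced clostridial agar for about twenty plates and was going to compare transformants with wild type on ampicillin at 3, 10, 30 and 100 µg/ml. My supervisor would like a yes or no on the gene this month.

The usual test is to titrate ampicillin on agar and drop ampR if it gives no advantage, but that judges only one pairing of drug and medium. In *E. limosum*, expect ampicillin plates to fail even though the gene can select on carbenicillin plates and give modest ampicillin protection in broth. Your spacing is also too wide, since the likely carbenicillin window, roughly 15–25 µg/ml, falls between 10 and 30.

1. Put ampR behind a promoter that is strong in your host, and maintain the plasmid with erythromycin.

2. Include carbenicillin in the very first round. This is the change most likely to alter your answer.

3. Titrate the drugs separately. The full series is 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. With twenty plates, pour carbenicillin at 5, 10, 15, 20, 25 and 35, ampicillin at 0.5, 1, 5 and 10, and one drug-free plate, saving the rest for follow-up. Give the marked strain and wild type half of each plate. The customary 50–100 µg/ml will probably stop both.

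4. Read the window from the lowest dose that completely inhibits the wild type to the highest that supports the marked strain. If they stop at the same step, subdivide the interval below it.

5. Run both titrations in broth, since liquid maintenance may need a different drug or dose.

6. Plate a fresh transformation beside a no-DNA control, starting at 20–25 µg/ml carbenicillin, and check colonies for the plasmid. Dense growth can look more resistant than single cells are.

7. Give your supervisor four verdicts, one for each drug in each medium. If all are negative, try a different β-lactamase gene.

These suggested doses rest on limited, mostly qualitative evidence from one strain, so let your own titration overrule them. Carbenicillin is more stable than ampicillin, but whether that explains the difference is unknown.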